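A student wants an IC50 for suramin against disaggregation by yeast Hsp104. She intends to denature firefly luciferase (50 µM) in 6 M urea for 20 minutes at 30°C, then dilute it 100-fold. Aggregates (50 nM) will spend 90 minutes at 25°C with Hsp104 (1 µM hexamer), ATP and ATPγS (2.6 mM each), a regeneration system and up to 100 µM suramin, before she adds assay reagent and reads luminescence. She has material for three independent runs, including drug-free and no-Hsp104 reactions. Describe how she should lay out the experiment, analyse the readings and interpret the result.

I first wonder whether Hsp104 can work without Hsp70 and Hsp40. Mixtures of ATP and ATPγS unlock that activity, so I expect a usable signal with no partner chaperones for suramin to inhibit.

Could suramin dim luciferase itself? It is a sticky polyanion and carries into the reading, but it would need to act at concentrations near the IC50, despite dilution into substrate-rich reagent, to shift the curve much. Adding it to finished drug-free reactions just before reading checks this cheaply.

I also count 6 µM Hsp104 subunits, so binding could deplete free drug if the midpoint is only a few micromolar. That limits conclusions about affinity but leaves an operational IC50 valid.

I would go ahead with about ten twofold dilutions from 100 µM, matched vehicle, no-Hsp104 blanks and the late-addition check, keeping read times constant. She should subtract the blank, express each reading as a percentage of that run's drug-free signal, and fit a four-parameter logistic curve per run. She can then report the geometric mean of the three IC50 values with its confidence interval. With little effect from late addition, a falling curve gives suramin's IC50 for Hsp104-dependent luciferase reactivation at these protein and nucleotide concentrations, without establishing a binding constant or mechanism.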